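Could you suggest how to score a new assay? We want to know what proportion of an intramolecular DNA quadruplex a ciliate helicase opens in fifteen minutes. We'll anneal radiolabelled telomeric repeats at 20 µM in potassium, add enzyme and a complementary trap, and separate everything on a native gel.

Your capture step is indifferent to where its material comes from, and an indiscriminate harvest overstates any single ingredient. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although other polysaccharides have settled with it.

Your repeats may also assemble into intermolecular quadruplexes, whose released strands would join the same duplex and exaggerate intramolecular opening. With RNA, that route can explain the whole product while the intramolecular fold survives. For your DNA, it needs checking.

Score the loss of the intramolecular band. Identify the species using DNA alone, a duplex marker and a lithium-annealed sample, then express each as a fraction of everything in its lane. With m as the intramolecular fraction, report 1 − m(15 min)/m(0), beside the value for trap alone.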